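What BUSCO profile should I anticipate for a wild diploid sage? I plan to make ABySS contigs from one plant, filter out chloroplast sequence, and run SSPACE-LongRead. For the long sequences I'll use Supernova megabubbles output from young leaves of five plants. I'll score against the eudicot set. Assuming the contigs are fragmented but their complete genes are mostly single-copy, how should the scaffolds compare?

Best answer. You're forecasting from the input with one version of each region, while the other input often has two. A joining step that can draw on both may reproduce the extra versions, so a tidy starting set puts no ceiling on duplication.

Your long sequences include both haplotypes wherever Supernova phases them, and mixing plants probably adds redundancy. Completeness may rise, but I'd suspect a sharp shift from single-copy to duplicated, which in a plant is easily misread as ancient polyploidy. Many or most complete BUSCOs could be affected. That scale rests on thin evidence from a weevil, so score both inputs and the output to see what happens in sage.

For a profile that reflects the plant's real gene content, make the linked reads from one individual, choose pseudohap2, and scaffold with only one of the resulting files. Vet that file first. A mint-family pseudo-haplotype can still have over a tenth of its BUSCOs duplicated, for reasons that aren't established, so the score alone won't tell you what to remove. See whether the duplicates lie at half the usual depth, and whether total length exceeds that plant's k-mer estimate. If so, run Purge Haplotigs and measure again. Leave copies with full read support in place.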